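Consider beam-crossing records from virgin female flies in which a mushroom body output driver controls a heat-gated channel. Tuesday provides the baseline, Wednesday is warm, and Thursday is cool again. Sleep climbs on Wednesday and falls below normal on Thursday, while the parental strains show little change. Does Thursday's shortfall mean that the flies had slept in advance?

A fly's sleep record pools the effects of every activated cell, including any in the ventral nerve cord. Brain cells might therefore cause Wednesday's rise while cord cells cause Thursday's fall, mimicking homeostasis. It follows that removing cord expression could separate them.

Rerun with and without tsh-Gal80, checking that it silences cord expression and spares the target. For each day, compute (experimental − baseline) − (control − baseline), then test whether Gal80 changes it. An undiminished rise with no fall argues against sleeping in advance. This separation is sparsely documented, so test each driver.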